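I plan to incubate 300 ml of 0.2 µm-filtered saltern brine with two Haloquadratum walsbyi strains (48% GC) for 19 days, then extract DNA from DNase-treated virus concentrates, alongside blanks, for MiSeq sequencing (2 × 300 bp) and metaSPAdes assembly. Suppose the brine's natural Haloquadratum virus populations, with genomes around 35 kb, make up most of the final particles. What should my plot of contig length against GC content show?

Abundant 35 kb genomes would normally assemble well, but natural Haloquadratum virus populations contain many closely related variants, and incubation with two hosts is unlikely to make them clonal. Shared stretches alternating with divergent ones create branches in the assembly graph. metaSPAdes can collapse small differences, but 300 bp paired reads cannot resolve many larger ones, and extra depth will not fix that. You would need read mapping to reveal their abundance and long reads to recover whole genomes.

Expect a cloud of short contigs, mostly a few kilobases or less, near or somewhat below 48% GC, with few if any at 35 kb. The longest contigs may belong to rarer, more uniform viruses.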